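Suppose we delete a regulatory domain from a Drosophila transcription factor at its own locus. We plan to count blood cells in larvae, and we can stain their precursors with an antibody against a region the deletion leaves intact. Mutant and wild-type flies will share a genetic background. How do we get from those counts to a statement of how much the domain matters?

Most people would divide the homozygote's count by the wild type's and attribute the shortfall to the domain. To see what that assumes, write the count as N = f(a, P), where a is activity per molecule and P is protein level. The ratio isolates a only if P stays constant.

Editing the native locus does not guarantee this. In mouse pro-B cells, homozygous Pax5 deletions removing CRD1 raise protein about two- to threefold. Putting the deletion over a null, Δ/−, brings protein nearer normal and worsens the defect. Extra weakened protein probably makes up part of the lost activity. The effect is known for early mouse B cells, so in flies it needs checking.

1. Measure P. Stain stage-matched Δ/Δ and +/+ precursors from several siblings together. Subtract the fluorescence of non-expressing cells, B, giving P = (mutant − B)/(wild type − B). This detects a mismatch without showing its cause or whether it compensates.
2. If P is unchanged, keep the ordinary ratio. If it is roughly doubled or more, add Δ/−. For a smaller rise, add it when the defect's size matters.
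3. Obtain a null and cross Δ/+ with +/−. Using marked chromosomes or genotyping, identify the four classes, Δ/−, +/−, Δ/+ and +/+, each expected at one quarter. Intercross Δ/+ for Δ/Δ.
4. Measure P in Δ/−, Δ/Δ, +/− and +/+, since halving copy number need not halve protein.
5. Count blood cells in those four genotypes side by side, and express each count relative to +/+.

P also varies with time. One copy might supply too little when the gene first switches on, making Δ/− look too severe even if surviving cells stain well. The +/− control shows the cost of losing a normal copy, but cannot rule this out for a weakened allele.

For an overexpressing deletion, therefore, report both ratios with their protein levels. Accept conclusions they share, and describe differences as dose-dependent.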